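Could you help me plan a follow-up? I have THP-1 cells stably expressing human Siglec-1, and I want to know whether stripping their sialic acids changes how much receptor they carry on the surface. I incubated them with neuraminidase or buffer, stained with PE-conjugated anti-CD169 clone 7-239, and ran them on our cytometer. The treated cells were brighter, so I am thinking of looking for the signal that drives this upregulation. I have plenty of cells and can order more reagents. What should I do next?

First repeat the comparison with clone 7D2 alongside, because 7-239 is expected to stain more brightly after neuraminidase even if no receptor is added. Siglec-1 binds sialic acids on its own cell. These bonds are weak, but the ligands are densely tethered nearby and can mask the receptor even from this nanomolar antibody. Staining with 7D2 changes little on unmasking, although it also blocks ligand binding, so it is your better guide to abundance.

1. Divide one culture between buffer alone and 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. Wash, and verify that MAL-II lectin staining has fallen.
2. Titrate each antibody on both preparations. A plateau on buffer-treated cells may still leave receptors unlabeled, and it is unknown whether extra antibody or time closes the gap.
3. Stain each preparation with 7-239 and 7D2 in separate tubes, since probes can compete with or enhance one another. Include background controls.
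4. For each clone, calculate R = (treated median − background)/(buffer median − background).
5. Divide R for 7-239 by R for 7D2. This is an uncalibrated index of unmasking.
6. In further tubes, check that GM3 liposome binding rises with treatment and is prevented by blocking Siglec-1. Do not normalize it to 7-239, which would cancel part of the effect.
7. Repeat with independent cultures.

If the index is consistently above one and 7D2 barely moves, report better access to a similar amount of receptor. If both clones rise substantially, measure abundance by surface biotinylation and immunoblotting before pursuing a signaling pathway.

The evidence for this clone difference is limited to an overexpressing mouse cell line, with stable abundance inferred from other probes, so let your own replicates establish its size in THP-1 cells.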